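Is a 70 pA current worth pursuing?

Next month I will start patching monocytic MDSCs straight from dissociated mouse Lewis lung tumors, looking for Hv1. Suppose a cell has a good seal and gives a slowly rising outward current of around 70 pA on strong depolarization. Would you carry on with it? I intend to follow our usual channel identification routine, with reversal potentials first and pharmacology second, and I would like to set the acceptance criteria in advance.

Yes, carry on. That amplitude is ordinary for Hv1 in these cells. It is probably too low for a dependable tail reversal, though, so your routine could stall at its first stage.

Try brief and 500 ms prepulses on a few cells, before and after ClGBI. Should you get clean, blockable tails with a pH-dependent reversal, include them. Failing that, base acceptance on two other observations.

For both, use NMDG solutions free of sodium and potassium (pH 6.2 inside, 7.4 outside) and repeat two-second ramps from −60 to +150 mV. Remove leak sweep by sweep, extrapolating a line fitted from −60 to −30 mV. Your measurement is what remains near +145 mV, averaged over two or three ramps.

First, gating must depend on pH. Baths at 6.4, 6.2 and 5.7 should reversibly reduce the current, and the step threshold should rise from about −15 mV by some 40 mV per unit. Second, a final application of 200 µM ClGBI should leave roughly a quarter.

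Accept cells meeting both criteria as carrying Hv1, and note that selectivity went unmeasured.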